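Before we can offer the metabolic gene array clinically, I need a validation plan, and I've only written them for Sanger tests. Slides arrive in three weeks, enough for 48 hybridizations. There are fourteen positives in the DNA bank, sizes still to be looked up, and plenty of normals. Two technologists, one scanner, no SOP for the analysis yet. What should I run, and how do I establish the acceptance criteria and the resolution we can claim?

I'd run a blinded accuracy and reproducibility study, with the analysis SOP and acceptance criteria fixed beforehand. Look up the positives' sizes now, because they limit your claim and you have time to source small deletions and duplications from Coriell or another laboratory.

I'd divide the 48 hybridizations this way:

- Use 4 to practise and lock the settings, including small known variants.
- Run 20 positives, your 14 plus 6 filling size or type gaps.
- Run 10 normals, covering both sexes.
- Use 8 to repeat two small positives within and between runs, across both technologists.
- Keep 6 for failures.

Draft the SOP before the slides arrive. Assuming Agilent, start with ADM-2 at 6, two consecutive probes and an absolute mean log2 ratio of 0.3, since stricter calling loses small real variants. To remove shallow artefacts, require a third of the probes (two in a three-probe call) to reach +0.5 or -0.8. These cutoffs are provisional and unsuitable for mosaics, so relax them if your practice positives fall short. Have both technologists inspect every profile, including uncalled genes.

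Reasonable acceptance criteria are:

- Reportable arrays have a derivative log ratio spread below 0.25.
- Every known variant is detected, including in replicates.
- No reportable call proves false by MLPA or qPCR.

Report confidence intervals, since even 20 out of 20 gives a lower 95% limit of about 83% for sensitivity. Check your accreditor's sample requirements too.

Claim resolution separately for losses and gains, in probes and exons, based on the smallest events you reproducibly detect, and list poorly covered exons and mosaicism as limitations. If small positives are unavailable, launch with a conservative claim and extend it later.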